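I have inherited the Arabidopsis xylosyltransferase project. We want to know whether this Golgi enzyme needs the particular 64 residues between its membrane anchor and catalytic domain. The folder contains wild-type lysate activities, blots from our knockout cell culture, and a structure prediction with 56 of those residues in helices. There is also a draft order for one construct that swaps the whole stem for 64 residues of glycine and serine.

Those 56 helical residues catch my eye. A helix covers about 1.5 Å per residue and an extended chain about 3.5 Å, so the drafted linker could reach twice as far as the stem. An overlong linker can cost activity just as a short one can, and I would wrongly blame the missing sequence.

Matching reach gives (1.5 × 56 ÷ 3.5) + 8 = 32 residues. That estimate is unvalidated, and flexible chains coil, so I'll order 5, 32 and 64 residues, with 32 as my favorite.

All three go into the knockout cells beside wild type. I'll measure cellular product and divide lysate activity by enzyme abundance, counting cleaved forms that should retain the whole catalytic domain. Imaging will show whether weak constructs are stuck in the endoplasmic reticulum.

My verdict will rest on whichever linker works best. One full rescue means the sequence is dispensable for activity under these conditions, even if the other two fail. If none rescues, I'll try lengths around the strongest before concluding anything.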